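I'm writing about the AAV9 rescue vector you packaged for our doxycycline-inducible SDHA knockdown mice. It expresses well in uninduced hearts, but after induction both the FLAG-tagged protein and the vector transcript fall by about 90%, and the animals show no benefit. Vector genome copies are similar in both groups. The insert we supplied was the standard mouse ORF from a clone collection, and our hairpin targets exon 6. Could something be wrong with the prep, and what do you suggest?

The prep is very unlikely to be at fault, given the good uninduced expression and similar genome copies. Your hairpin is almost certainly silencing the rescue transcript, because the standard mouse ORF includes exon 6. Aligning the hairpin against the insert will confirm the match.

I suggest repackaging with five or more synonymous changes across the target site, covering the seed-pairing and central positions, while keeping the promoter and C-terminal FLAG arrangement that preserves mitochondrial import. Human SDHA is an alternative if sufficiently mismatched there.

Before packaging, compare both plasmids in cells expressing the hairpin, where only the redesigned version should retain FLAG. Then pilot the same dose in a few mice, checking endogenous knockdown with UTR primers and rescue by complex II activity. Keep the current vector as a hairpin-sensitive control.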